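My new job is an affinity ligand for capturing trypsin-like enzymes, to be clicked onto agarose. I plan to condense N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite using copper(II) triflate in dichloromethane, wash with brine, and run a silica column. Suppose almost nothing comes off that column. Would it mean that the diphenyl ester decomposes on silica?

That reading assumes the product formed, which in turn assumes that a group normally removed by acid stayed on during acid catalysis. A reactive pair tethered together needs only a lapse in protection to form a ring. Material lost that way looks, at the final weighing, just like material lost in purification.

My pair is the side-chain nitrogen and the aldehyde. With one Boc they cyclise, and copper triflate may take me from two Boc groups to one. I can't be sure of the cause, but the condensation gives 5% or less. Empty fractions would say nothing about silica, and changing columns would recover nothing extra.

Since doubling the Boc doesn't help, I'll start from 5-azidopentanal and expect about 60–70%. It must be free of inorganic azide, handled in small amounts behind a shield, and never distilled. For this phosphite I can keep my catalyst and solvent, stirring for 16 hours at room temperature with no added reductant. Then I'll unmask the amine with polymer-supported triphenylphosphine in THF and water for about 72 hours, and confirm azide loss by infrared before any click coupling.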